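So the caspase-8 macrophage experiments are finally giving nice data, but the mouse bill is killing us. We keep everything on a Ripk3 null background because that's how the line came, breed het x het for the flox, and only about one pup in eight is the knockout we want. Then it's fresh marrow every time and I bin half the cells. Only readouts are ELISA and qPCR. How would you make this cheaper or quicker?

Change the cross and start freezing marrow. Breed Casp8 flox/flox Cre-positive mice to flox/flox Cre-negative mice, all Ripk3 null. Half the pups will be knockouts and the rest littermate controls, so you get four times the yield, and you probably already have suitable breeders. Keep the Ripk3 null background for this series, since your existing data depend on it and breeding it out costs time and cages.

Freeze the marrow you currently bin at about 10 million cells per vial in 90% FBS and 10% DMSO, cooling slowly before moving it to liquid nitrogen. One mouse typically gives four to six vials, each needing about a week in M-CSF after thawing. Compare fresh and frozen cells once, including deletion efficiency, then bank at least three mice per genotype and cut back to two or three breeding pairs.

You can also shrink the assays. Around 50,000 cells per 96-well is enough for ELISA, and 200,000 per 24-well is plenty for qPCR. Take supernatant and RNA from the same well when the timing suits both.

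If this will run for years, ER-Hoxb8 progenitors from each genotype give a nearly unlimited supply of macrophages after a month or two of setup. Confirm key findings in primary cells, and remember that vials from one mouse still count as one biological replicate.

Ripk3 loss can mask much of the caspase-8 cytokine phenotype. If that matters later, Ripk3-intact flox/flox LysM-Cre marrow can yield knockout macrophages in 100 ng/mL recombinant M-CSF. Success varies between labs, so check yield and deletion on borrowed marrow before breeding for it.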